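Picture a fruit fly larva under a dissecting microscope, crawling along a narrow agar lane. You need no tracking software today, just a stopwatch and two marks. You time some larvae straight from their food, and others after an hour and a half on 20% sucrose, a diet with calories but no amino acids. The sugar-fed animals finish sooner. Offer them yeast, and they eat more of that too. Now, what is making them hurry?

Most of you would answer protein hunger and point to the yeast as proof. But work out the concentration. Two hundred grams per liter over 342 grams per mole gives 0.58 molar, and that syrup takes water out of a larva. These animals will drink about double the usual amount. You have created two needs, and the yeast only shows that one of them exists.

So give back one thing. Put some sugar-fed larvae on plain water for 15 minutes, then time them against fed larvae and larvae still on sugar. Keep every rinse short and equal, or you will rehydrate your comparison group by accident. Expect the watered animals to slow to roughly the fed pace. How much protein did you give them? None at all.

Then repeat the yeast test after water, because each behavior needs its own rescue. What recovers points to water balance, and what remains may be nutritional. Remember that we have inferred dehydration without measuring it, and hunger may still contribute. With adults or weaker syrup, test again.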